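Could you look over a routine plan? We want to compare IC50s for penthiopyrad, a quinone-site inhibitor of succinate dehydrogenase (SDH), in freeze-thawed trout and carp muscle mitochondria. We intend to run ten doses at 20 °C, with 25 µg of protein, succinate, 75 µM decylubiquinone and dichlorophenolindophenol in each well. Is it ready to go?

Your detection chemistry uses the very site at which your compound acts. When a measuring reagent takes up something scarce, whatever else needs it reads low. Rapid test strips can suffer this way: extra labelled antibody weakens the line, probably by covering sites that the capture antibody requires.

In your wells, decylubiquinone is likely to displace penthiopyrad and raise both IC50s. I can't give a size for these fish, but unequal shifts could invent a species difference or conceal one.

I would switch to succinate:cytochrome c reductase with no added quinone. Load by equal uninhibited SDH activity instead of protein. Include cyanide and rotenone, preincubate with 10 mM succinate followed by inhibitor, then add 50 µM oxidized cytochrome c and read at 550 nm. To test my suspicion, give a few partly inhibited and vehicle wells 80 µM decylubiquinone, which should lessen percent inhibition.

Also confirm that each preparation reduces cytochrome c with 20 mM glycerol-3-phosphate, and titrate that route. It shares complex III but avoids SDH, so you need a much higher IC50 there before attributing your result to SDH.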